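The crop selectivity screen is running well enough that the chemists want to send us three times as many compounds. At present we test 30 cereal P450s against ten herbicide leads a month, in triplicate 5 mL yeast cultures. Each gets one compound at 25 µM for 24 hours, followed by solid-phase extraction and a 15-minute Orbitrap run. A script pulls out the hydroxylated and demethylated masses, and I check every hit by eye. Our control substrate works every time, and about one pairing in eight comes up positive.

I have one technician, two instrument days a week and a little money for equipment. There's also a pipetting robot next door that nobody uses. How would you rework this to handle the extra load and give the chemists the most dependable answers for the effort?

I'd screen each pairing once and replicate only the hits. Use the robot to set up 0.5 mL cultures in 96-deep-well plates, replace solid-phase extraction with an equal volume of acetonitrile and a spin, and buy a plate shaker and a short column.

At five minutes per injection, 900 pairings take 75 hours. Retesting roughly 110 hits in fresh triplicates adds 28, which fits your instrument days if you run overnight.

Include empty-vector controls for every compound and your control substrate on every plate. Have the script subtract backgrounds and flag parent loss, which can reveal unexpected routes, then inspect only confirmed hits. Add aldehyde (+13.979 Da) and acid (+29.974) masses, allowing for ester hydrolysis, since over 24 hours an aryl methyl can oxidise right through, leaving no detectable alcohol.

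First, rerun a previous month's set to check that weak hits survive. If they don't, improve aeration or inject more. Report negatives as "not detected", retesting in microsomes any that would decide a compound's future. Cultures can miss activity even when the control works, possibly through poor uptake.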